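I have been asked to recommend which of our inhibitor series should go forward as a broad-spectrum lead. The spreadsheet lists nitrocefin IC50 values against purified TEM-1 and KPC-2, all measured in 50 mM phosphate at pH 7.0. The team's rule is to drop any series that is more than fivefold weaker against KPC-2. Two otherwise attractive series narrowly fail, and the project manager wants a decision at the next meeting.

The shared 50 mM phosphate is what catches my eye. One buffer for both enzymes sounds fair, but phosphate barely affects TEM-1 and competitively inhibits KPC-2, with a Ki close to 7 mM. The bias will not cancel in the ratio. KPC-2 IC50 values could be inflated severalfold, enough to explain both failures.

The predicted Km shift is 1 + 50/7, or about eightfold. I should not simply divide each IC50 by eight, because its shift also depends on substrate concentration and inhibitor mechanism.

I will ask for these measurements before deciding:

1. We will redetermine nitrocefin Km for both enzymes in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, with less than 0.5 mM phosphate carried in.
2. We will repeat the IC50 assays there, matching [S]/Km and preincubation time.
3. We will run saturation curves across 10 to 100 mM phosphate at fixed pH, leveling ionic strength with NaCl. A growing KPC-2 Km with constant kcat would confirm competition.

I will apply the cutoff to the new ratios. If the team also wants cell-like conditions, I can add 10 mM phosphate and label those values apparent.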